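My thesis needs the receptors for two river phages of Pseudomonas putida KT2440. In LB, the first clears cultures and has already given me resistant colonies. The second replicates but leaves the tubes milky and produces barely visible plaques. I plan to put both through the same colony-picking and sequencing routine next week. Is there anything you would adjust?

Keep LB for the first phage, but find clearing conditions for the second. Its receptor may be scarce in LB, so you would mostly pick unmutated cells. Try several media, including MOPS acetate with calcium and iron, inoculating 10⁵ CFU/mL with or without phage at a multiplicity of one. Divide the area under each infected 24-hour curve by its control's. Where that ratio is low and cultures clear, do everything, from precultures and selection to purification and binding tests. Success varies among laboratories, so rechallenge survivors alongside the parent before trusting them.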